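What is in the fraction that you didn't analyse?

To map where a ligand binds, researchers label a membrane complex, partly digest it and spin it through a gradient. A strongly labelled piece can remain near the top, possibly freed by detergent. Reading only the main peak understates that piece's contribution.

When worms are ground without detergent, a clearing spin removes membrane-bound protein. If more pellets in a mutant, its blot suggests depletion even when the total is unchanged. Both errors confuse where something went with how much exists.

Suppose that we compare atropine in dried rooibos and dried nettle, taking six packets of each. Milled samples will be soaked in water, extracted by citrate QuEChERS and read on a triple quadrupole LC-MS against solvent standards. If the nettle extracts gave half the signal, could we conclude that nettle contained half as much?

A separation again precedes the comparison, and the share that it removes need not match between groups.

| Case | Analysed | Overlooked |
|---|---|---|
| Complex | Main peak | Top of gradient |
| Worms | Supernatant | Pellet |
| Herbs | Acetonitrile | Water layer |

In spiked tea, water markedly depresses the signal, probably because atropine is protonated at citrate pH and stays in the aqueous layer. Suspect low readings in both herbs. Unequal losses, or unequal ion suppression, could create the entire difference.

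Here you can prevent the overlooked layer from forming. Start with 20 mL of acetonitrile alone per 2.5 g, and shake for 30 minutes. For each herb, dry and soaked, obtain raw areas for blanks spiked before extraction (A), blanks spiked afterward (B) and a solvent standard (C). A/B gives recovery, and B/C below one indicates suppression. Soak only where these measurements support it.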